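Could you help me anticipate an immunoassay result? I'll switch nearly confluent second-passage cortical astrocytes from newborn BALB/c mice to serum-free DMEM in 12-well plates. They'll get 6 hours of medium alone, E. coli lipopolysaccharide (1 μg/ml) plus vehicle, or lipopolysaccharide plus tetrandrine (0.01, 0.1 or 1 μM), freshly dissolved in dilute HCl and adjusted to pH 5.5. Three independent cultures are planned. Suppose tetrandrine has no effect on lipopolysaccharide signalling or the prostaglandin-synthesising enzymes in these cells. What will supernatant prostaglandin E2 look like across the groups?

Prostaglandin E2 should be low with medium alone, clearly raised with lipopolysaccharide plus vehicle, and raised to about the same level at all three tetrandrine concentrations, with no dose-related trend.

Lipopolysaccharide at 1 μg/ml is a strong stimulus even without serum. It induces cyclooxygenase-2 within a few hours, so six hours is enough for product to accumulate, probably to severalfold above baseline. The absolute amount will vary among your three cultures, so compare treatments within each preparation.

Tetrandrine could still lower the reading if it killed a substantial fraction of the cells early in the incubation. However, its cytotoxicity generally emerges at roughly ten micromolar or above, usually over a day or longer. Your highest dose is about tenfold lower and lasts only six hours on a nearly confluent monolayer, so meaningful cell loss is unlikely. The small volume of pH 5.5 stock will be buffered by the DMEM and is matched by the vehicle. Expect the four lipopolysaccharide groups to overlap within ordinary culture and assay variation.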